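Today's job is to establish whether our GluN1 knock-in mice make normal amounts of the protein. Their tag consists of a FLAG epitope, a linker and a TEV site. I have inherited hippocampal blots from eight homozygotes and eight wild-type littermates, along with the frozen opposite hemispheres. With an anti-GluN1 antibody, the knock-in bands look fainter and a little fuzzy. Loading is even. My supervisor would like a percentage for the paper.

I should cut off the tag and take the percentage from the cleaved samples. The existing blots measure relative abundance only if both forms are detected equally, and even a small tag can smear a band enough to make normal levels look significantly reduced. Even loading does not test that assumption. Neither does a distant epitope or a wider densitometry box.

Here is my bench plan.

1. I will check that our antibody binds the part of GluN1 retained after cleavage.
2. I will prepare fresh lysates without SDS, heating or cysteine-alkylating inhibitors, since these inactivate TEV.
3. I will pilot one part TEV to fifty parts protein by mass, at pH 8 with 1 mM DTT, for an hour at 30°C. I will increase enzyme or time until GluN1 loses its FLAG signal and forms one band near the wild-type position.
4. I will divide every lysate from both genotypes into protease and mock aliquots and incubate them identically.
5. I will then denature them, run the four conditions together, and normalize each whole band region, smear included, to loading.
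6. I will calculate R = mean knock-in signal / mean wild-type signal for each treatment, with confidence intervals across mice.

The cleaved R goes in the paper. If it rises to about one, the faintness was a detection artifact. If it remains low despite complete cleavage, the mice probably do have less GluN1, as some tags really lower expression. Either reading requires that TEV leave the wild-type signal unchanged. I will also stain sections with an antibody against native GluN1.

The evidence for this artifact comes from one protein, so I cannot borrow a correction factor. For now, my supervisor gets the statement that blot signal is reduced and abundance is unresolved.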